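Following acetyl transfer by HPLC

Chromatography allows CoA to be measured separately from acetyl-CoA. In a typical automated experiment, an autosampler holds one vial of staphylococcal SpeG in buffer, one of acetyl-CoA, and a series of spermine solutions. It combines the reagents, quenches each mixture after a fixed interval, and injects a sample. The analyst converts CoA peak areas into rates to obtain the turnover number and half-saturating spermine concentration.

Keep spermine in every SpeG dilution, including the autosampler vial, and program a pre-incubation at each test concentration before adding acetyl-CoA last. Extend that wait until rates stop changing, and count carried-over spermine in each concentration. Polyamine binding between subunits appears to prime SpeG. Whatever the detector, starting with polyamine-free enzyme can understate catalytic efficiency roughly a thousandfold and make an otherwise hyperbolic spermine curve sigmoidal. The mechanism is unproven and other assay conditions may contribute, so run both sequences under otherwise identical conditions and report the order used.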